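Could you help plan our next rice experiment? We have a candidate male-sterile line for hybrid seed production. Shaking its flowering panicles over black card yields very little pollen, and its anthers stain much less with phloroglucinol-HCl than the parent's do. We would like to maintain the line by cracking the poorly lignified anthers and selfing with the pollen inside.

Your card records only shed pollen, so nothing yet shows that any is trapped. Phloroglucinol chiefly detects coniferaldehyde residues, and pale anthers can retain lignin and open normally around aborted grains. Cracking those would gain you little.

First compare three or more plants with the parent. Section anthers just before and during flowering to score opening, and Alexander-stain whole anthers. If they stay closed or open late with purple grains inside, test germination and try your extraction. If they open on time with green, collapsed grains, abortion explains the shortage.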